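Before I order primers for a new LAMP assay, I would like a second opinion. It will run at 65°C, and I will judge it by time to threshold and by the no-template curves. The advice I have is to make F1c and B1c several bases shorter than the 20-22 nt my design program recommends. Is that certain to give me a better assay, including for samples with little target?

Yes, it is worth doing as a screen, but no particular length is certain to win. Staying at 20-22 nt often leaves you with a slower or noisier assay than necessary. Stems of 16-18 nt reach threshold about a quarter sooner, a benefit demonstrated for one gene with thousands of plasmid copies and added guanidine. Some sets never improve, and what happens to the detection limit remains open.

Take both stems down together from their 5′ ends to 18, 16, 14 and 12 nt, preferably keeping each Tm above 45°C. Reserve 35-40°C for stubborn background. Alongside the full-length pair, watch replicate positives and four blanks for 90 minutes, and pick the earliest pair with uniformly quiet blanks.

For scarce targets, give that pair and the original three strong positives, eight negatives and eight reactions apiece at the lowest input the original usually finds. Verify weak positives by their gel ladders. If the shorter pair is faster or cleaner without more misses, confirm it with 20 negatives and replicated dilutions in your matrix. If not, retain a satisfactory original or move to another site.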